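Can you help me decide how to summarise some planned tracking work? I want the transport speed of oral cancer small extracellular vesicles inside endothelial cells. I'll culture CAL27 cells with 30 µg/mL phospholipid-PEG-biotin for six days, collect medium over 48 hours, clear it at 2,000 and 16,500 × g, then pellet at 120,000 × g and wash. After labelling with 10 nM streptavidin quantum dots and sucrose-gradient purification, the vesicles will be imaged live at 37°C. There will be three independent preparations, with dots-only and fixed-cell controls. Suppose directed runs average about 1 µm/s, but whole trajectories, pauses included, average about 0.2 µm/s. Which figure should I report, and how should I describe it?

The two figures measure different things. Internalised vesicles generally travel inside endosomes, which alternate between motor-driven runs and pauses. About 1 µm/s is typical of transport along microtubules, whereas 0.2 µm/s also reflects the time spent stalled. If movement during pauses is negligible, the ratio implies that they run for roughly a fifth of the time.

The quantum dots are unlikely to slow them appreciably, since the label is small relative to the endosome being moved. Your fixed cells will show how much apparent motion comes from localisation noise, and the dots-only control will check for signal from free label.

State the frame interval and your criteria for a run, and calculate a mean for each preparation, reporting the spread with n = 3. Use the run speed as your main figure, with the overall average beside it: “Internalised vesicles moved intermittently, at about 1 µm/s during directed runs and about 0.2 µm/s over whole trajectories, including pauses.”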